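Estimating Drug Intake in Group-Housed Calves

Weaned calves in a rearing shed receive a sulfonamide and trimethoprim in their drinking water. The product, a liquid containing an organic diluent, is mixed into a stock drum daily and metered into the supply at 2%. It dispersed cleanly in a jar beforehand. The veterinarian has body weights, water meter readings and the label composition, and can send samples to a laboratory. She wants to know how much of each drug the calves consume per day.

Each ingredient must be measured in the water the calves drink. The label describes proportions in the bottle, and these may change on the way to the trough. A 2% pump needs a fiftyfold stock, in which the less soluble drug may precipitate. The sulfonamide can then be close to target while only about 5% of the intended trimethoprim arrives. Neither an organic diluent nor a clean jar test excludes this, because the shortfall can precede visible deposits.

Sample the drum and several troughs before each renewal and roughly 1, 4, 8 and 12 hours later. Assay both drugs, then calculate for each:

Recovery = measured concentration ÷ target concentration

Daily dose (mg/kg) = Σ [trough concentration (mg/L) × interval water intake (L/kg)]

When both recoveries are low early on, the lines are probably still filling. When one stays low, that drug is being lost selectively, and comparing drum with trough shows where.

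The evidence for such losses is narrow, and other formulations or weaker stocks may lose less. Use the labelled ratio only once assays show that the installation preserves it.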